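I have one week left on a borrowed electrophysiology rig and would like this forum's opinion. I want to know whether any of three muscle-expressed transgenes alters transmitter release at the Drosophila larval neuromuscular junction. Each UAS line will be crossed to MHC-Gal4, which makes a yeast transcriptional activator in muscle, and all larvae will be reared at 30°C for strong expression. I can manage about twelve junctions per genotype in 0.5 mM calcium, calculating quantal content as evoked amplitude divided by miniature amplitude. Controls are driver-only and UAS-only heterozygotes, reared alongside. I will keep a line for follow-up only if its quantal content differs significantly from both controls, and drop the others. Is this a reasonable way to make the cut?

A screen that permanently discards lines has to be judged by what it could miss. The recording method itself seems adequate. Low calcium limits nonlinear summation, and dividing by miniature amplitude allows for changes in postsynaptic sensitivity. Warm rearing can alter the junction, but every genotype shares that temperature.

The two controls are less alike than the rule assumes, however. Gal4 is not necessarily inert, and abundant Gal4 in muscle at 30°C could affect muscle condition and transmission. The driver-only larvae would share that burden with the experimental larvae, while the UAS-only larvae would not. Suppose the driver lowered quantal content from 40 to 30 and a transgene raised it back to 40. That real increase of a third would be discarded for matching the UAS-only control. Such a driver effect is only a risk, but the rule offers no protection against it.

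Sampling noise is a problem even if Gal4 is harmless. Assuming a coefficient of variation near 25%, twelve junctions per group would detect a 20% change slightly less than half the time. Requiring two significant comparisons reduces that to roughly a third, and junctions from the same larva provide less information than independent ones. The rule guards well against false hits, but those would be caught during follow-up, whereas a discarded line is never examined again.

The plan also spreads about 84 recordings over seven genotypes, with three of those genotypes serving mainly to exclude insertion or background effects. That question only becomes pressing once a line shows something.

It is therefore quite likely that this cut would lose a moderate real effect, and it should be changed. Most of the week should go to the three expressing genotypes and the driver-only control, interleaved across as many larvae as possible, with the last day reserved for the UAS-only partners of promising lines. Selection should rest on the size and confidence interval of the difference from driver-only. A line should be dropped only when that interval excludes an effect worth pursuing, and otherwise kept as unresolved.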